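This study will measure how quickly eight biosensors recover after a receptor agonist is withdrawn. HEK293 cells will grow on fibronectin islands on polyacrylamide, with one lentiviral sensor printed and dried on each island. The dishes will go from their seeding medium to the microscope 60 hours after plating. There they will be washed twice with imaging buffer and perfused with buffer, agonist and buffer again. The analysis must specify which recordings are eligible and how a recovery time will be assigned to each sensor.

Washed and perfused recordings will be eligible, and each island will be assigned to its sensor from the print map. Rinsing increases cross-contamination on these arrays when it is done before seeding or just after attachment. Here the first wash comes at 60 hours. Established HEK293 arrays tolerate washes and perfusion at two to three days, whether the earlier problem comes from moving vector or moving cells. The buffer exchanges will therefore go ahead as usual.

The analysis will follow these steps.

1. We will record the plating and imaging times for each dish. Sessions will stay within the two-to-three-day window, since by day four the cells form mounds that lift off easily.
2. We will align the images to the print map, outline each island and subtract the background measured on nearby cell-free gel.
3. We will inspect sub-regions within each island and exclude those that are unusually bright or whose time course disagrees with the remainder. This is routine, because a few cells can express a neighbour's construct even on an array seeded without rinsing.
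4. We will average the retained area in every frame and express the signal relative to its baseline during the first buffer period.
5. We will define recovery time as the interval from the start of agonist washout until the signal has returned halfway from its value at that moment to baseline. Islands that never reach this point will be reported as having a recovery time longer than the washout period.
6. We will summarise replicate islands within each dish, and then report each sensor's recovery time and its variation across independent dishes.

All dishes will receive the same two washes and the same flow rate. The primary comparison will use these recordings as acquired, with no correction or additional control group for washing.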